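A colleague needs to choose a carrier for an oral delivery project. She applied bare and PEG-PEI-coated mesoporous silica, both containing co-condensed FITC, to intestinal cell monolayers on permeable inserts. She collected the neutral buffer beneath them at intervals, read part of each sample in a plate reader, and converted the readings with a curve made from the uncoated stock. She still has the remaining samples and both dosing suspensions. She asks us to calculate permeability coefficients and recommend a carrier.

Fluorescence per milligram of silica can be roughly 5 to 20 times lower once PEG-PEI is adsorbed. A curve from uncoated stock may therefore greatly understate coated particle transport, and that error passes straight into permeability. It could reverse her choice. The coating's positive charge offers no reassurance, because zeta potential does not describe the embedded dye's surroundings.

She should redo the concentrations before ranking anything.

1. Measure the brightness difference. Read both formulations at equal silica concentration with one gain that covers both, using a bare control taken through the same incubation and washes. Calculate R = (coated − blank)/(bare − blank). Check the wash supernatants for lost dye, coating a fresh portion if they were discarded. The expected range is thinly supported, so her own R matters.
2. Dilute each dosing suspension in the transport buffer to make its own standard series. This is essential, since the formulations may no longer contain equal amounts of dye.
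3. Bring the samples, standards and buffer blanks to 1 M NaOH and rock them overnight. The silica dissolves and releases its dye into a common alkaline environment, which also makes faint samples easier to detect.
4. Read everything together at about 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope with the matching series.
5. Recalculate R after digestion. A value approaching 1 points to an environmental effect, whereas a persistent shortfall suggests that dye was lost.

She can then calculate apparent permeability as the rate of mass transfer divided by the product of insert area and starting donor concentration.

Even these values describe total dye. A small signal beneath the monolayer could be leaked label, so she should confirm independently that intact particles crossed before recommending either carrier.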